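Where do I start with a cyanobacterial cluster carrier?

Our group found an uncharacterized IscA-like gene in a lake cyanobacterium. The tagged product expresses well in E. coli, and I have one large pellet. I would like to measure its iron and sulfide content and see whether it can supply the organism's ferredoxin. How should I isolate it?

Most people would exclude oxygen throughout. That suits mouse ISCA2, but tagged ISCA1 can precipitate that way while staying soluble and nearly fully loaded in air. Labs disagree, so test yours by purifying half the pellet in each atmosphere with the same buffers.

Read the absorption spectra first, as air can convert or relocate a cluster that remains bound. When they disagree, stay anaerobic. When they agree, go by recovery of soluble, cluster-bearing protein. When only air succeeds, identify the cluster separately, for instance by whole-cell Mössbauer. Measure transfer without oxygen either way.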